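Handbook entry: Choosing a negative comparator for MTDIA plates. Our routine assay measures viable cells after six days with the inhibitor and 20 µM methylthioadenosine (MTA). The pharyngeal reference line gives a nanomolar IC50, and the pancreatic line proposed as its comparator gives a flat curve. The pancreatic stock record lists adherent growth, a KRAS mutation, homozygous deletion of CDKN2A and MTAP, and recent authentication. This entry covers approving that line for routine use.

A flat six-day curve can mislead in cells that express MTAP. They may compensate at first and need about 12 days with added MTA to reveal their sensitivity. This pancreatic line has no MTAP gene, so it has no target to inhibit or increase, and the ordinary reading stands.

1. Check that the reference responded in the same run, because this shows that the inhibitor was active.
2. Check that the pancreatic MTA-only wells grew and remained below confluence, because stalled controls make ratios hard to interpret.
3. Divide each treated count by the matching MTA-only count. This separates any effect of MTA itself from that of MTDIA.
4. Approve the line if the ratios stay near 1. No extension is needed, since longer exposure cannot produce an on-target response without the enzyme.
5. Record it as "MTAP-deleted, no response at six days with 20 µM MTA." The genotype tells later users that it controls for off-target toxicity and does not model resistance in cells that have the enzyme.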